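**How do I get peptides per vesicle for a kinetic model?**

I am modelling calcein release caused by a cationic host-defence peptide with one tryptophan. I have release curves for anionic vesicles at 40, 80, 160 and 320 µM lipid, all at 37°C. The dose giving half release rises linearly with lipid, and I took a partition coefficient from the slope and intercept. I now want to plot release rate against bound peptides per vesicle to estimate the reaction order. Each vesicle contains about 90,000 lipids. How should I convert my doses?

**Best answer**

Multiply bound peptide per lipid, x, by 90,000, but measure x separately. Your line gives an apparent coefficient, which can be severalfold higher than one from tryptophan fluorescence, however good the fit. The coefficient can also rise and fall with peptide or lipid concentration, so using any single value could distort your horizontal axis and change the reaction order.

Make dye-free samples covering your doses and lipid levels, with the same buffer, temperature and incubation time. Excite at 280 nm, collect full emission spectra while stirring, and subtract vesicle blanks.

Fit a known concentration of peptide in buffer with one log-normal band. Fit each sample with two, holding the free band's position and width at the buffer values and letting the blue-shifted bound band vary. Free peptide F is the reference concentration multiplied by the sample-to-reference ratio of free-band amplitudes. For total peptide P and lipid L, x = (P − F)/L. Interpolate between these measurements.

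Binding can take an hour to settle, so do not assume late spectra describe early rates. Evidence for the mismatch is narrow, so check it against your own spectra.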